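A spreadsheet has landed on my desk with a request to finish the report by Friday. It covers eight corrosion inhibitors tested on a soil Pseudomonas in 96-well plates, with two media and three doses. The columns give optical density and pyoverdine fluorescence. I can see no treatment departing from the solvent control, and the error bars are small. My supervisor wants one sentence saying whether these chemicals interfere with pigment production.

For now, my sentence must say "in microplate cultures". If the wells left my controls short of oxygen, substantial inhibition could be invisible, however small the error bars. Support for this rests on a single strain, so I should test ours. I'll try all eight at their highest screened doses that permit normal growth, in flasks one-tenth full at 180 rpm, beside matching plates. Each format needs solvent controls and three independent cultures per treatment. I'll divide treated fluorescence per density by its own control, with confidence intervals. If only flasks respond, I'll report both outcomes.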